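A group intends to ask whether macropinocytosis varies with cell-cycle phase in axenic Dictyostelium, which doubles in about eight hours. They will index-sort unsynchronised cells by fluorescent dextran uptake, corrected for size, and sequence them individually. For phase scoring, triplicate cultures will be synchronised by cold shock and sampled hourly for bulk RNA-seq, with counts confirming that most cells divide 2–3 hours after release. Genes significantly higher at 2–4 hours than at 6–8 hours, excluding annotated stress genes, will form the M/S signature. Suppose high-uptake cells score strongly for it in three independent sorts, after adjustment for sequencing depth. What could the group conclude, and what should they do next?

Three concordant sorts would make the association reproducible, and the adjustments make cell size and sequencing depth less likely explanations. Its meaning, though, rests on what the signature measures.

What distinguishes cells at 2–4 hours from cells at 6–8 hours? They are dividing and replicating DNA, which fall close together because Dictyostelium has little or no G1. They are also more recently out of the cold, and may be restarting ribosome production, metabolism and feeding. The counts confirm that division was synchronised, but recovery runs on the same clock, and triplicates reproduce both. Removing annotated stress genes would leave ordinary growth, actin and lysosomal genes in the list.

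Would that contamination merely add noise? Here it could create the result. Axenic cells feed by macropinocytosis, so those taking up most dextran may well express feeding and growth genes most strongly, whatever their phase. They would then score as M/S in every sort. That the sorted cells were never chilled is no protection, because the ambiguity lies in the gene list.

There is also a biological reason for hesitation. Mitotic cells redirect their actin towards division and tend to reduce macropinocytosis. Newly born S-phase cells could feed vigorously, so a real relationship remains possible, but the score cannot distinguish it from the alternative. Further sorts would inherit the same problem, and pruning the list would still depend on annotation.

The group could conclude only that high-uptake cells resemble, transcriptionally, cells a few hours out of cold shock. Next they should measure phase directly in unchilled, unsynchronised cells, imaging a fluorescent PCNA reporter to identify S phase and time since division, then giving a short dextran pulse. If size-corrected uptake is higher around S phase, they can claim cell-cycle variation on that evidence. If it is flat or peaks elsewhere, they should report that pattern and stop treating the signature as a measure of phase.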